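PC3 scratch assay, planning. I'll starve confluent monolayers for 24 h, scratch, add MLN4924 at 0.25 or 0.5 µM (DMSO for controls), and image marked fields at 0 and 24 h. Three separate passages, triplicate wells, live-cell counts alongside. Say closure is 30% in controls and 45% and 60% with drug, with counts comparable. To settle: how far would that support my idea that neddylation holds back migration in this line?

Let's start with what else could close that gap. We might worry that MLN4924 also inhibits the ubiquitin- and SUMO-activating enzymes, which are relatives of its target. But it inhibits the purified NEDD8-activating enzyme at low nanomolar concentrations and needs micromolar levels for those two, with competing ATP in cells adding further protection. To explain our result, they would need substantial inhibition already at 0.25 µM, which is unlikely.

Could we be seeing more cells, or bigger ones? Starvation limits division, the counts match, and this drug tends to suppress proliferation, so extra cells won't explain doubled closure. MLN4924 can enlarge cells, but that develops progressively and should be limited over 24 hours in starved cultures. We can check in our images that cell bodies have actually moved into the gap.

So we would have good support for the idea: a dose-dependent rise from 30% to 45% and 60%, at selective doses and with comparable counts, most likely means that neddylation restrains PC3 migration under these conditions. It wouldn't identify the responsible substrate. A blot showing loss of neddylated cullins would confirm target engagement, and reproducing the effect with NAE1 or UBA3 knockdown would take us beyond a single compound.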